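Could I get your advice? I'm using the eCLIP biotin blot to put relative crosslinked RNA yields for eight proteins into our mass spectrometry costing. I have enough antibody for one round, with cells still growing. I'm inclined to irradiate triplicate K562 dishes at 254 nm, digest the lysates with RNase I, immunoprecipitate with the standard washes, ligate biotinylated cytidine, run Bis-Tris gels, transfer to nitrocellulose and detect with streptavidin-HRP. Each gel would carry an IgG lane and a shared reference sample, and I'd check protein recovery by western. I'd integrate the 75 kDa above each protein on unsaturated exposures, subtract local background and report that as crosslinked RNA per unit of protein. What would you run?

The main risk is that biotin signal above a protein need not be RNA crosslinked to that protein. Standard eCLIP washes can leave binding partners attached, and a partner carrying its own RNA can run within your 75 kDa window. A weak binder could then look like your best producer. The IgG lane would stay clean because the partner comes down through the target, and the western would still show good recovery. Triplicates and a shared reference would not expose the error.

Signal could also arise without crosslinking, from tightly retained RNA or a co-purifying biotinylated protein. Denaturing gels and nitrocellulose remove most free RNA, so I think this is less likely, but IgG again misses anything specific to the pulldown. Omitting UV tests for this, while heavy RNase digestion tests for partners by collapsing each smear toward the protein carrying it. Neither can be added once the antibody is gone.

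Saturation and variation between gels are already covered. Ligation bias should be tolerable for costing, assuming you retain the usual dephosphorylation after RNase I. Westerns with eight different antibodies do not share a scale, however, so your per-protein figures will only be rough comparisons.

I would run the round with two irradiated replicates per protein and spend the third share of antibody on matched unirradiated cells, which you can still set aside. I would also split off a third of each irradiated sample's washed beads for heavy RNase I digestion before end repair and ligation, and run it alongside, which costs no antibody. Count a smear toward the costing when it depends on UV and collapses to just above the target's size. If it resolves into substantial bands elsewhere, treat that yield as an upper bound. A partner of nearly identical size could still escape notice, but the mass spectrometry should reveal it.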